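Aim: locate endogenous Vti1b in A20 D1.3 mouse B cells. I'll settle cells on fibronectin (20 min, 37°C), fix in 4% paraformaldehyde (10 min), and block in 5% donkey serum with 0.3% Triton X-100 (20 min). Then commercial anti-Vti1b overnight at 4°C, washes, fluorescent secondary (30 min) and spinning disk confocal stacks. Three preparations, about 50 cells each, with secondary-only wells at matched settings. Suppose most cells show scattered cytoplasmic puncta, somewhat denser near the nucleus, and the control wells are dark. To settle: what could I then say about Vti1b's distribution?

Vti1b is a SNARE of the trans-Golgi network and endosomes, so puncta concentrated near the nucleus are plausible. The dark control wells exclude appreciable autofluorescence and secondary antibody binding, including to the B cells' own immunoglobulin.

They do not reveal what the primary antibody binds. It could miss its epitope after fixation and label something else, leaving those wells equally dark. To mislead, such binding would have to supply much of the signal, which is realistic for an antibody with no stated validation in fixed mouse cells. The pattern offers little protection, since off-target staining is often punctate, and a B cell's large nucleus crowds most organelles into one adjacent pocket. All three preparations would reproduce the same error.

The supportable statement is that this antibody gives cytoplasmic puncta with modest perinuclear enrichment, compatible with Vti1b but not establishing its distribution. Attribution requires the signal to disappear in knockout cells, or fall after confirmed knockdown, under identical staining and imaging. Weakly expressed tagged Vti1b would show whether the antibody recognises the fixed protein and provide an alternative if it does not. Golgi and endosomal markers could then identify the compartments.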